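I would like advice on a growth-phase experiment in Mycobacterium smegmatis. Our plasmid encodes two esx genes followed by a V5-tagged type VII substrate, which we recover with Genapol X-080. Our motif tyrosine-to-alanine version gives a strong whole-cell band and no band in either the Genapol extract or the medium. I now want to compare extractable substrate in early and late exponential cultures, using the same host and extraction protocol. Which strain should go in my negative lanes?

Use your existing motif mutant, harvested alongside the wild-type construct at each time point. Such mutants mislead when they stop release into the medium but remain detergent-extractable, and deleting the accompanying esx pair is then the better choice. Yours is produced and is already absent from the Genapol extract, so it is validated for this very measurement and no new cloning is needed.

Load equal cell equivalents of whole cells, medium, extract and extracted pellet. Include your usual lysis and surface markers, and compare the extract bands as planned.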